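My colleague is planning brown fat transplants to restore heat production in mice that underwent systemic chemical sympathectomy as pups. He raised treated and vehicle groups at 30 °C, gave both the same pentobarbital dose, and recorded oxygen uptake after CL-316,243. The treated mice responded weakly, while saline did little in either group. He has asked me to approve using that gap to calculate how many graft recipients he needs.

That gap cannot justify grafting yet. Anesthesia probably restricts oxygen delivery more after sympathectomy, making healthy fat appear weak despite matched doses and saline controls. Evidence is sparse, so he should remeasure with the animals awake at 33 °C. After 90 minutes of acclimation, he should inject saline, let metabolism settle, and record for three hours following CL (1 mg/kg subcutaneously). He should size the experiment from the group difference in sustained rise above baseline, proceeding only if ex vivo respirometry, depot mass, or thermogenic proteins implicate the fat itself.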